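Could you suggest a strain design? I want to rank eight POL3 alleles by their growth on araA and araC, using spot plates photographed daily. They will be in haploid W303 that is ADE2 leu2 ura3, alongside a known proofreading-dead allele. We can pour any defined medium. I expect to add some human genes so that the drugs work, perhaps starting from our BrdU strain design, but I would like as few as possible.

You need two genes, human adenosine kinase (ADK) and human deoxycytidine kinase (DCK). Together they sensitise W303 to both drugs on defined medium lacking thiamine. The BrdU design would cost you a gene for hENT1, yet native uptake is sufficient. What yeast lacks is enough kinase activity to activate the drugs.

Build one LEU2 integration construct, giving ADK the TEF1 promoter and CYC1 terminator, and DCK the ADH1 promoter and terminator. Pour plates without thiamine or adenine, with uracil and leucine so that every control grows.

Before ranking anything, spot threefold dilutions of untransformed cells, the kinase parent and its proofreading-dead derivative on DMSO and on 10, 30, 100, 200 and 400 μM of each drug. Photograph them for five days. Don't simply borrow 10 μM, which is established for strains that also carry hENT1 and thymidine kinase. Should no dose distinguish mutant from parent, confirm kinase expression, then try hENT1 and repeat.

Blot all eight strains for both kinases, since uneven expression could distort the ranking. Then rank them at a dose that inhibits the proofreading-dead control but spares the parent, and at one higher dose.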